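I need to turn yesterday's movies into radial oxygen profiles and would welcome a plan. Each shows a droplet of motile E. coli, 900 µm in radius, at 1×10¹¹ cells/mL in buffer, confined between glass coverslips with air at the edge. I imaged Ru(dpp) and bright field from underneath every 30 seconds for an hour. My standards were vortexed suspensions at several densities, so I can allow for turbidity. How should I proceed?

Oxygen penetrates only about 300 µm here, so expect central cells to stall, sink and dim the dye, imitating oxygen. Your vortexed standards lack this sediment and will not reliably correct it.

1. Trace the dense core from bright field in every frame, because it changes, and confirm immotility at high magnification.
2. Exclude it, labelling it inferred anoxic.
3. Average background-subtracted intensity radially in the swimming shell alone, then divide by the air-saturated signal to get F.
4. Compute c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ from your anoxic standard. Values should approach zero at the core.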